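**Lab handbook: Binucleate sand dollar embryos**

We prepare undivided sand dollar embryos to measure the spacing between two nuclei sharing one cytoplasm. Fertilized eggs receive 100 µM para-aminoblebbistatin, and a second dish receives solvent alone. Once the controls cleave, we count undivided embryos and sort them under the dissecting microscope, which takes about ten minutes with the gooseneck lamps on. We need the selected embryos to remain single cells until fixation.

Keep treated embryos dark, and skip brightly lit sorting.

1. Cover the dish with foil. Although the drug is called photostable, 5–7 minutes of intense white fiber-optic light can release arrested sea urchin embryos without washout, allowing prompt furrowing and even complete division.
2. Count small samples in dim light and discard them, because viewing might restart cleavage.
3. Fix unexposed embryos under dim light and sort afterward, when they cannot divide.
4. Compare lit and dark treated siblings at equal temperature, because the evidence is qualitative and comes from one urchin species.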